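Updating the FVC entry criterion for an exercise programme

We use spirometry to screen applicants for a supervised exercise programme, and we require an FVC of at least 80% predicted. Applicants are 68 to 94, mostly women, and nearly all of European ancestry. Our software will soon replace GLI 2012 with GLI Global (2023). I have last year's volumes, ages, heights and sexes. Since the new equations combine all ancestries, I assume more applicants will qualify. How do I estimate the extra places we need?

You may need fewer places, because some of your applicants will lose points.

GLI 2023 is a fresh fit, so the 2012 predictions set no bounds on it. Each ancestry group received a single weight per sex, regardless of age. Europeans have the largest predicted volumes and still dominate the oldest weighted records, and the curve seems to have taken that shift in membership for slower aging. Its FVC ends up above every 2012 group's beyond about 78 for a 163 cm woman and 91 for a 177 cm man.

Here is how to get your estimate.

1. Compute both predictions for each applicant. Plot them against age, separately by sex and across your heights, and mark where they cross. Taller people cross sooner.
2. Convert each score using new percent predicted = old percent predicted × old prediction / new prediction. Applicants younger than their crossover gain, those close to it hardly move, and older ones lose.
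3. Apply your 80% rule, counting newly eligible and newly ineligible people separately. The balance depends mostly on how many borderline applicants are women in their eighties or nineties.
4. If you rescreen annually, calculate 100 × [P(age) − P(age + 1)] / P(age), with P as predicted FVC. All 2012 groups should give the same answer for a given sex and age, which tests your code. GLI 2023 declines more slowly at your ages, so a member holding steady on the old scale can slip below the cutoff on the new one.
5. Recount with GLI 2012 Other. It averages the four groups while retaining their age curve, and requires no ancestry question. Respiratory societies recommend GLI 2023, so show both counts if they would change your planning.

The weighting explanation has not been confirmed by refitting, and both references have few very old subjects. This calculation tells you who changes category, but cannot tell you who can exercise safely.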